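Light scattering is used to size gene delivery particles. After purification these can clump, probably through surface sugars, and the instrument reports a diameter several times too large. Adding enough serum disperses them and reveals the smaller individuals.

Sequencing a DNA clone is meant to show which genes are neighbours. Yet one clone can hold two unrelated inserts, and short reads obscure the junctions, suggesting one long insert. In each method, a composite passes for a single unit.

**Worked case**

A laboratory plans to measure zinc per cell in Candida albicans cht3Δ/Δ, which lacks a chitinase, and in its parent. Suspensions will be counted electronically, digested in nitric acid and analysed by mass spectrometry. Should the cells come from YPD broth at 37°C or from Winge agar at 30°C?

Dividing a total by an object count overstates each unit's share whenever objects contain several units. The composite here is a chain of unseparated cells, and chains averaging four would quadruple the zinc attributed to each cell, mimicking accumulation.

Unlike the clumped particles, these cells share walls, and even sonication may not part them. The remedy lies in growth conditions. The mutant clusters in YPD broth at 37°C, and also at 30°C, whereas qualitative observations show normal separation on Winge agar at 30°C. Choose the plates. Grow both strains for 24 hours, restreak for 14 hours, and harvest directly into PBS. Verify separation microscopically before counting, and report the medium with the result.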